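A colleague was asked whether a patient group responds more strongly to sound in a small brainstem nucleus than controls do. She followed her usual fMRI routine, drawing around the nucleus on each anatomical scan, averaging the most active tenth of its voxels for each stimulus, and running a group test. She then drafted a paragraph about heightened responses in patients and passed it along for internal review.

The paragraph should remain provisional, because it rests on one way of drawing the boundary. That choice can shift patients more than controls, and neither careful matching nor a small p-value rules this out.

Her priority is to repeat the extraction with a common atlas mask, alongside drawings made blind to diagnosis. Within each, she should take the top 10% both by stimulus-specific t-statistics and by a single omnibus F-test, and add a whole-mask average. Each amplitude is 100 × mean condition coefficient / mean baseline signal in those voxels. With participants and model unchanged, she should tabulate group means, differences and confidence intervals, identifying her original analysis as such.

Next, she should compare each person's drawn-minus-atlas amplitude between groups, since a lost significance star does not demonstrate an interaction. Any disagreement calls for inspecting mask volumes, registration, temporal signal-to-noise and voxel locations.

She can write firmly if direction and approximate size agree across outlines. Otherwise, she should report method dependence. Evidence for this sensitivity is sparse, and disagreement would not prove her increase false.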